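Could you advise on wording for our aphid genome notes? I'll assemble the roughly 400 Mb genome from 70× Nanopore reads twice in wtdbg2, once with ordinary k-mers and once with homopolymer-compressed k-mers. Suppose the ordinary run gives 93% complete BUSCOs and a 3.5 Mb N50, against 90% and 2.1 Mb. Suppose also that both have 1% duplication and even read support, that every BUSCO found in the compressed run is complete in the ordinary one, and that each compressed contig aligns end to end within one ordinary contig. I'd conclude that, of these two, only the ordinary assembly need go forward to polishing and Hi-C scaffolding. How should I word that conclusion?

At 70× over 400 Mb we have about 28 Gb of reads, and both runs see the same data, so neither is short of coverage. Three BUSCO points amount to roughly 40 to 75 genes, depending on whether we use the insect or hemipteran set. Unpolished Nanopore consensus contains indels that disrupt gene models, so polishing could narrow that gap. But we would only want the compressed assembly if it offered something extra, and every BUSCO it finds is already complete in the ordinary one.

The N50 is about 1.7 times higher, which would mean little if it came from bad joins or accompanied retained haplotypes. Duplication of 1% in both, with even read support, argues against extra haplotypes or large collapsed repeats. Even coverage cannot certify every additional join, but the end-to-end alignments show no structural disagreement between the runs. The planned Hi-C will test megabase-scale joins anyway, without needing a second assembly.

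Could we lose sequence outside the conserved genes? BUSCOs sample only a small part of the genome, so containment carries more weight here. If every compressed contig lies within an ordinary contig, there is essentially no unique sequence to rescue, and polishing and scaffolding both would double the work for no evident gain. The claim concerns only these two assemblies, which is just what the comparison supports.

Given those results, we can confidently write: "Of the two wtdbg2 assemblies, only the ordinary k-mer assembly was selected for polishing and Hi-C scaffolding. It had higher BUSCO completeness (93% versus 90%) and N50 (3.5 versus 2.1 Mb), with 1% duplication and even read support in both. Every BUSCO found in the homopolymer-compressed assembly was complete in it, and every compressed contig aligned end to end within one of its contigs."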